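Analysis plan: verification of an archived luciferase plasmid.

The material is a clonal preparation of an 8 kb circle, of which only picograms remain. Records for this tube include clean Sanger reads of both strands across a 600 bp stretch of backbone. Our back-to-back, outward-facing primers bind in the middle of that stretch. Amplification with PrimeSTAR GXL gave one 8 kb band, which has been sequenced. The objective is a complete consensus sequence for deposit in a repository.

We will analyse the existing product in the standard way. Outward-facing primers substitute their own sequence for roughly 50 template bases, which leaves a gap in the evidence when those bases are otherwise unknown. In that event we would use inward-facing primers spanning about 130 bp, since GXL yields both their short amplicon and a full-circle product with internal copies of the binding sites. For this tube, the Sanger reads already establish both sites, so no further PCR is needed.

1. We will trim terminal primer sequence and low-quality bases, then assemble the reads de novo.
2. We will close the circle with the Sanger sequence, requiring agreement where it overlaps each end of the assembly.
3. Bases under the primers will be taken from the Sanger reads alone.
4. We will map the amplicon reads back and examine abrupt depth changes away from the product ends for deletions.
5. We will deposit the consensus and list any differences from the archived map. Minor variants are outside the scope of this plan.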